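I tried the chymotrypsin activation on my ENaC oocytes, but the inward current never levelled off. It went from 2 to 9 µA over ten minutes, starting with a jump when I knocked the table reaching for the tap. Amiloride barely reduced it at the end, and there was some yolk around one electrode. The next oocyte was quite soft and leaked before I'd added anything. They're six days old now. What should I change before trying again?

Most of that 9 µA was almost certainly leak. The knock probably made an electrode tear the membrane, which explains the jump, the yolk and the poor amiloride block. Chymotrypsin-activated ENaC remains amiloride-sensitive and usually plateaus within a few minutes, so discard that recording.

The soft second oocyte suggests the batch is also past its best. Start with fresh ones and record one to two days after injection, using about 0.2 to 1 ng cRNA per subunit. ENaC expression loads oocytes with sodium, so keep them at 16 to 18 °C in low-sodium ND96, with most of the NaCl replaced by NMDG chloride. Adding 10 µM amiloride to the storage solution also works, provided you wash it out. Change the solution daily and pick only firm, evenly pigmented cells.

At the rig, move the tap off the table, secure the tubing and check that the holders are tight. Use fresh electrodes of about 0.5 to 2 MΩ, insert them shallowly and allow a couple of minutes for sealing. If healthy oocytes still leak, look for broken tips, manipulator drift or flow that rocks the cell.

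For the next run, clamp at −60 mV in 2 to 10 µM amiloride, and continue only if the holding current is steady and small, ideally a few hundred nA or less. Wash out to measure basal current, apply 2 µg/ml chymotrypsin until the plateau, then reapply amiloride. Compare the amiloride-sensitive currents before and after protease, rejecting cells whose current in amiloride has grown substantially. Whenever a current keeps climbing, switch to amiloride straight away, and you will know within seconds whether it is ENaC.

If the oocytes won't tolerate long recordings, preincubate them in chymotrypsin for five minutes, measure briefly and compare them with untreated cells from the same batch.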